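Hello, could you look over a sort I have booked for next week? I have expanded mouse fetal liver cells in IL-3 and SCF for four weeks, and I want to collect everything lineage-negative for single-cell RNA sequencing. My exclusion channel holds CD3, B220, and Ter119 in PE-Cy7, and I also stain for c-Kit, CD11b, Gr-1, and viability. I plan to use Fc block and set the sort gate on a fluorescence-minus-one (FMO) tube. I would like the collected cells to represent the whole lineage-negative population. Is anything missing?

Yes, you need a control for antibody sticking. Four weeks in those cytokines will probably have produced many mast cells, which take up antibodies nonspecifically despite Fc block. An FMO cannot display this, so your gate could discard much of the population you want. Using PE-Cy7 is no guarantee against it.

Here is my plan.

1. Add FcεRIα in a spare channel, so you can count mast cells separately from other lineage-negative cells.
2. Build a gating control from your complete panel, exchanging each lineage antibody for an isotype control of the same class, dye, and concentration.
3. Preincubate that control, the FMO, and the sort sample with heparin and Fc block. Find the lowest dose that brings isotype background near the FMO without weakening real staining. Wash well, since heparin can inhibit reverse transcription.
4. Put the sort boundary above the isotype control's dim population, even if you omit heparin.
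5. Rehearse before the sort, because the evidence is qualitative and comes from marrow cultures. An untreated isotype tube should show more dim, FcεRIα-positive events than the treated one, and fresh marrow positives should remain beyond your boundary.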